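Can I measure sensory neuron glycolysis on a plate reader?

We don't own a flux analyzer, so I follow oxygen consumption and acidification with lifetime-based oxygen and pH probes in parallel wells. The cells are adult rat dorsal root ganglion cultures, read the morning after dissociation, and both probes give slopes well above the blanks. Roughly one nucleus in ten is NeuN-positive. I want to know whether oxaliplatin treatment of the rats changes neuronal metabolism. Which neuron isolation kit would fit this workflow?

Best answer: Before buying a kit, wash the neurons out of a few sister wells and measure what stays behind. If those cells give little signal, you can use your cultures as they are.

Cell counts make isolation look essential, and the glycolytic reputation of glia makes it look doubly so for acidification. Yet in overnight cultures the other cells can contribute very little to either rate, probably because the neurons are so much bigger. Isolation adds handling and can cost you the largest neurons.

1. Clear myelin and debris by spinning through 15% BSA. Plate on uncoated assay plastic in medium with 10% serum and cytosine arabinoside.
2. Soon after plating, rinse the sister wells for each probe several times with medium. Most neurons lift off while the other cells hold on. Work out the delay and rinse count in a stained pilot.
3. Next morning, read rinsed and mixed wells together, at baseline and with identical stimulation. Convert lifetimes to oxygen and pH, calculate rates, and subtract the blanks.
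4. Fix, stain with NeuN and DAPI, and count. Rinsed wells must still hold plenty of non-neuronal cells, or a flat trace tells you nothing.
5. For each probe and condition, calculate non-neuronal share = (rinsed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in rinsed wells). Stray neurons push this upward.
6. Skip isolation if the share is too small to explain your effect. Otherwise, enrich or report mixed-culture rates.

Include oxaliplatin-treated rats in this check, since treatment may activate glia. For the comparison itself, prepare, read and analyze treated and control rats as same-plate pairs, normalize to total nuclei, and confirm similar neuronal percentages.

The evidence behind this expectation is narrow, rinsing may remove satellite glia, and glia may behave differently alone. Quote only shares you have measured.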